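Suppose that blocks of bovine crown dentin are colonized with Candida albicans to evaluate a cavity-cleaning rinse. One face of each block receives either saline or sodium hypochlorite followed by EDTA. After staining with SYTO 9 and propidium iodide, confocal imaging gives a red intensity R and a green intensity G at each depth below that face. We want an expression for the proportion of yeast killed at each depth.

Dead yeast contribute red signal D, so we seek D/(D + G). However, hypochlorite erodes dentin, EDTA worsens this, and the matrix can add its own red signal M. We therefore observe (D + M)/(D + M + G), which is larger whenever M and G are positive. Because M fades with depth, a killing gradient appears even when D is zero. Saline blocks lack this damage. It follows that preparation should exclude hypochlorite, and that M must be estimated from identically treated, identically imaged yeast-free blocks. Evidence is limited and no standard correction exists, so use culture if cells and matrix are inseparable.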